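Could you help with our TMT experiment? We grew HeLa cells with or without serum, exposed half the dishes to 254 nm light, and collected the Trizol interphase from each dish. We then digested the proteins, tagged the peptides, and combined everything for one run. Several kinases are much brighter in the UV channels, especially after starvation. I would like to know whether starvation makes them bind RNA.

Your samples met too late. Crosslinked complexes bring extra free protein into the interphase, so the unirradiated channels understate background, and combining peptides afterward cannot undo that. For now, these kinases are UV-enriched candidates.

1. Repeat each serum condition with SILAC. Irradiate one labeled population and mix it equally with its unirradiated partner before adding Trizol. This matters most, because free protein from both now gets carried along equally.

2. Precipitate the complexes with lithium chloride in isopropanol after emulsifying with chloroform, since methanol precipitation also collects free protein.

3. Calculate each kinase's bound-to-free ratio as (CL − nCL)/(2 × nCL), where CL and nCL are its irradiated and unirradiated intensities. Compare fed and starved cells only where this exceeds 3.

4. Immunoblot equal aliquots of undigested complexes with and without RNase, including unirradiated material, nucleolin as a positive control, and β-tubulin as a negative one. Claim binding only if RNase strengthens the kinase band at its normal mass. An unchanged band leaves the question open for an independent in-cell assay.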